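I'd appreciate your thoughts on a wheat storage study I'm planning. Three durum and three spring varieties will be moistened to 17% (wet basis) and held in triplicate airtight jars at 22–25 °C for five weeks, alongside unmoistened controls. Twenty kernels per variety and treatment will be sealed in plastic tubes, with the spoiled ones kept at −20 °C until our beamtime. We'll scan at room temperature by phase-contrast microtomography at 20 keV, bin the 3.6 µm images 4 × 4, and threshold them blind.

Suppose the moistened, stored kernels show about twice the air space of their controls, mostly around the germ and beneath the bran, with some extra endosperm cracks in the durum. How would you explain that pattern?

Only the spoiled kernels get frozen, so I would first ask whether ice could open those spaces. At 17% moisture, though, the water is bound to starch and protein and essentially does not freeze at −20 °C. That takes roughly 25% or more, and sealed tubes limit drying, so freezing is an unlikely cause.

The pattern fits damp-storage deterioration. While oxygen lasts, storage fungi and the grain's own respiration consume the nutrient-rich germ and aleurone, leaving cavities there and loosening the bran. The extra durum cracks fit its hard, vitreous endosperm, which fractures under uneven swelling during moistening, whereas more porous endosperm accommodates that strain better.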